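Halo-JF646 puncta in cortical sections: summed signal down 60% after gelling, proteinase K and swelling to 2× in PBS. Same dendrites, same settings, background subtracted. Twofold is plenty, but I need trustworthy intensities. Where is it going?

Most likely it goes during digestion. The candidates, in order, are:

1. Dye washes out. Proteinase K leaves it on a short peptide that may have no gel anchor.
2. Dye stays but goes dark. Folded HaloTag favors JF646's fluorescent form, so either protease or SDS can dim it. JF549 depends much less on the protein.
3. Radicals destroy dye during gelation. Rhodamines usually survive reasonably well, but labeling afterwards avoids this.

For 2× in PFA-fixed sections, change gels and skip softening. Anchor for one hour in 0.033 mg/mL AcX. Soak for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/mL bis, 2 mg/mL each of APS and TEMED, and 20 µg/mL 4-hydroxy-TEMPO. Set for one hour at 37°C, then give three one-hour washes in pure water.

Results with unsoftened tissue vary between labs, so check one section for expansion, cracks and distortion. If it fails, use 0.1 mg/mL AcX overnight and soften in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9, for two hours at 70°C. Wash thoroughly and recheck signal.

To separate the causes, image JF646 and JF549 sections before gelation and after each step. If both drop with digestion and washing, suspect washout. If mainly JF646 drops, suspect darkening. A drop on setting points to radicals.

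Check that your sum covers the whole enlarged punctum in z, and use a water objective. Eightfold dilution can push dim edges below threshold, while an unchanged z-step samples twice as many planes, so compare conditions at equal expansion.

For trustworthy intensities, process comparison groups together and confirm that before and after values are proportional across puncta. If they aren't, take intensities from the unexpanded images and use the gel for geometry.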